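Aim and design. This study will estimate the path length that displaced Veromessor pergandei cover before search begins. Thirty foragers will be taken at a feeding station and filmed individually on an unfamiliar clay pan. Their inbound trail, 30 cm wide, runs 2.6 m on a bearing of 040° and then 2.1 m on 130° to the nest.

Analysis. A right-angle bend lies between the capture point and the nest. With this geometry, the first sharp turn leads into another directed segment, so using it as the endpoint would underestimate path length. We expect that turn after roughly 1.3 to 2 m and will identify retracing by heading alone.

Recordings will last five minutes, to extend beyond the second turn. Segment boundaries will be turns greater than 60° maintained over at least 20 cm, and each heading will be measured from its segment's origin.

Post-turn headings will be tested first, using Rayleigh's Z = nr², where n is the number of ants and r the mean resultant length. For directed segments, we will report the 95% confidence interval and compare it with both legs (130° ± 4° for the inner one) and the bearings to the overlaid bend and release point.

A route match will be classed as reorientation, without implying route memory. Path length will be summed up to the start of probable search, defined as scatter or return towards release.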